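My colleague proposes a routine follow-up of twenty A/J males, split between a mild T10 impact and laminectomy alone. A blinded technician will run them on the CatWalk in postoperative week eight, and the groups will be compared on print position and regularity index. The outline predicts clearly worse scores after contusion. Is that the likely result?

No. Expect overlapping scores even though the injured mice remain impaired. In this strain, laminectomy controls already show odd paw placement and regularity around 50%, which probably covers up the placement effect and possibly the regularity effect.

The outline needs two outcomes that do register this injury: four-paw support and girdle support (time on only the forepaws or only the hindpaws). Examine the controls' baseline, test both outcomes against those same controls, and repeat with speed as a covariate. Add Basso Mouse Scale scoring to interpret negative findings. I recommend approval with these changes.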